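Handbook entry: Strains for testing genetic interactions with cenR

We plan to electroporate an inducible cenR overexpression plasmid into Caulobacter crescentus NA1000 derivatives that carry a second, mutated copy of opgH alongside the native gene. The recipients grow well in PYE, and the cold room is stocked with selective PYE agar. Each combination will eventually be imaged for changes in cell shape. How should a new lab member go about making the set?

The detail that matters is the pairing of an extra opgH allele with inducible cenR overexpression. Such strains can fail to be recovered in PYE yet be obtainable in M2G minimal medium. The evidence is a brief observation without counts, and the cause is unknown. PYE's low osmolarity may be responsible, or slower growth in M2G may help.

1. Plan to build the set in M2G. Healthy growth in PYE, even by a finished strain, does not show that PYE permits construction.

2. Pour the plates. For about 500 mL, autoclave 465 mL water with 7.5 g agar. Cool it, then add 25 mL 20× M2 salts, 500 µL 500 mM MgSO4, 500 µL 10 mM FeSO4/10 mM EDTA, glucose to 0.3% and the antibiotics. Do not substitute salted PYE, which is not known to work.

3. Electroporate, recover and select in M2G at 30°C. Keep the plates longer than usual, because colonies grow more slowly on this medium.

4. Restreak candidates on M2G and verify both the opgH allele and the cenR plasmid. Resistance alone does not establish that both are intact.

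5. If a combination fails, divide that transformation and an empty-vector control between PYE and M2G, with identical selection and inducer conditions. Genotype about 24 colonies per medium. Recovery of only the control calls for checking construct toxicity and that the cells still have working OpgH. Failure of the control too calls for troubleshooting the electroporation procedure.

6. Grow verified strains in liquid PYE for imaging if that is convenient, since it remains suitable once they are made.

If someone already gets a particular combination on PYE, verified and at the expected frequency, leave that protocol alone. Start the rest in M2G.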